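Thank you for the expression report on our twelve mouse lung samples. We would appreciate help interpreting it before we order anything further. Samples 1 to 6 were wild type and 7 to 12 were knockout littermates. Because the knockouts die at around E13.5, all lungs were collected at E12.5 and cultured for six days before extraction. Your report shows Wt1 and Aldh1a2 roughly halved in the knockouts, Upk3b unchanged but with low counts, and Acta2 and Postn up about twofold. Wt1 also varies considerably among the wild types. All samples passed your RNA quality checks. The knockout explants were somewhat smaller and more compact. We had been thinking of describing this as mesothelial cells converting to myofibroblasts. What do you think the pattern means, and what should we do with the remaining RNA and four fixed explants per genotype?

I would describe this as lower Wt1 and Aldh1a2 with increased smooth muscle and matrix gene expression. Bulk RNA cannot demonstrate conversion, and after about a week in air-liquid interface culture these two markers can stop tracking the mesothelium even in wild types. That may explain your variable Wt1, and halved levels need not mean fewer mesothelial cells. Upk3b counts are too low to help. Acta2 and Postn hold up better in culture, and my best bet for their rise is a shift in cell proportions, since smaller, compact explants may contain less epithelium and relatively more smooth muscle and fibroblasts.

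Before ordering more sequencing, plot each sample by litter, culture batch and explant size. Check Epcam, Col1a1, Myh11 and Cnn1 in the existing data. If the last two rise with Acta2, ordinary smooth muscle is the likelier source. Use a little RNA for qPCR of Wt1, Upk3b and Msln, and keep the rest at -80°C.

Section all eight fixed explants and stain for cytokeratin and alpha smooth muscle actin, with each embryo as one replicate. Extra actin around airways favours smooth muscle, while actin in surface cells makes conversion worth testing by lineage tracing. Try WT1 on the wild types first, alongside uncultured E14.5 lung. Unless they show a reproducible outline, record the mesothelium as not assessable rather than scoring surface coverage.

Uncultured E12.5 lungs of both genotypes are the better test of a mesothelial defect, and also matter because embryos a day from death may already have compromised lungs.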